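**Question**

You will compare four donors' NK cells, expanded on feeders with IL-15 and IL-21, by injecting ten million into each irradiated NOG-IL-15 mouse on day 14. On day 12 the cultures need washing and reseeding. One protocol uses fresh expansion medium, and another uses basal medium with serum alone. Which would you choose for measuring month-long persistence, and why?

**Model answer**

The protocols differ only before the test, but that matters because cells retain the physiology of their latest environment. Haemophilus started in low heme, for example, can give unreliable RNA in a later culture before live counts begin to fall, probably because it brought inadequate reserves.

Here, expansion medium would send the cells into the mice activated. This is probably why such transfers can cause weight loss within 48 hours, severe with certain donors. Removing those animals would distort the donor ranking.

I would choose basal medium with serum. Unlike the bacteria, these cells can usefully go without: withdrawing all cytokines for two to four days can prevent the weight loss without impairing engraftment. I would rest all donors equally and recount viable cells. I would irradiate with 0.9 Gy on day 10, avoiding the toxicity of 1.5 Gy in this strain. As the benefit varies among laboratories, I would confirm it by weighing pilot groups daily alongside irradiation-only mice.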